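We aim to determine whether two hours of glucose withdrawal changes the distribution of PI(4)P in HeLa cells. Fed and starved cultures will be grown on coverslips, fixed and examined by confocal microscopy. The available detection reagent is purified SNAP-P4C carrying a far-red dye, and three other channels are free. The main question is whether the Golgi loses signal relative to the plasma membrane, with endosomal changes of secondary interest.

The detection reagent is a recombinant lipid-binding domain, which allows all three pools to be measured in each cell. The familiar pairing of digitonin for Golgi and saponin for plasma membrane belongs to antibody staining. Adopting it would discard the within-cell comparison that our question requires.

**Preparation.** All coverslips will receive the same treatment. PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde will be added at 37°C and left for 20 minutes at room temperature. Cells will be rinsed twice, quenched for 20 minutes with 50 mM ammonium chloride in PBS, and washed on ice with cold 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2. They will remain on ice for 60 minutes in this buffer supplemented with 500 nM probe, 0.5% saponin and 5% BSA. Three cold washes will precede post-fixation in 2% paraformaldehyde, for 10 minutes on ice and 10 at room temperature. Samples will then be quenched, rinsed and mounted.

**Outcomes.** The free channels will carry Golgi, plasma membrane and endosome markers to define masks. The primary outcome for each cell is (Golgi mean − background) / (plasma membrane mean − background). We will summarize it per independent experiment and compare fed with starved cultures. Background-corrected endosomal intensity is the secondary outcome.

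**Validation.** Simultaneous detection has mainly qualitative support, so separate controls will receive inhibitors at 100 nM for 30 minutes. We expect losses chiefly at the surface with GSK-A1, at the Golgi with PI4KIIIβ-IN-10, and at endosomes and partly the Golgi with PI-273. Preservation will be assessed by imaging faint GFP-P4C expressers before fixation and after staining.

**Interpretation.** The ratio will be reported as a relative index of accessible lipid, because equal detection across membranes has not been demonstrated.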